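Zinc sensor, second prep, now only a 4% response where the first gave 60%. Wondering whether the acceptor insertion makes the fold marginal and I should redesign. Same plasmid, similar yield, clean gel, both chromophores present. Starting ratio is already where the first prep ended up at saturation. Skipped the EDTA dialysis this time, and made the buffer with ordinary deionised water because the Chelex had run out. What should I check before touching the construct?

Your sensor is most likely already loaded with zinc, so leave the construct alone. It starts at the old saturated ratio, and you dropped both steps that keep zinc out. A high-affinity sensor readily picks up enough from cells, purification resin, glassware and buffer salts to fill its site.

The quickest test is to add 1 mM EDTA, adjusted to your assay pH, to about 1 µM sensor and follow the ratio until it settles. Release from a tight site can take an hour or more, so keep a tube overnight too. If the ratio returns to the first prep's starting value, add zinc in slight excess over the EDTA and check that the full response comes back. Run any remaining first prep alongside, with identical instrument settings. If that also starts high in the new buffer, the buffer alone carries enough zinc to explain the result.

To rescue the batch, dialyse overnight at 4 °C against 1 mM EDTA, then against two or three changes of Chelex-treated buffer, since leftover EDTA will shift your titration. Until the Chelex arrives, use ultrapure water, high-purity salts and plastic rinsed with dilute acid. For a nanomolar or tighter sensor, you can also titrate in a zinc buffer based on EGTA or NTA, chosen to suit the affinity. This controls free zinc despite trace contamination.

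If EDTA does little, try 50 to 100 µM TPEN, which often strips bound zinc faster. If the site uses cysteines, the next suspect is oxidation, so treat with 0.5 to 1 mM TCEP for 30 minutes and repeat the test. Should both fail, look for aggregation by size exclusion and make a fresh prep by the original protocol. A marginal fold would only be worth pursuing if that prep failed too, since this same sequence has already given you 60%.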